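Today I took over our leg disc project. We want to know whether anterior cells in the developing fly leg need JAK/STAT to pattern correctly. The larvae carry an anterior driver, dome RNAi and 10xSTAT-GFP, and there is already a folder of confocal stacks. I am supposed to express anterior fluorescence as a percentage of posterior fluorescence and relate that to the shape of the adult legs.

That percentage only works if the posterior is unaffected. In the wing disc it is affected, because JAK/STAT limits expression of its ligand, Unpaired. Cells stripped of receptor release extra ligand, and their intact neighbours signal above normal, sometimes changing fate. I do not know whether legs do this, so I must find out whether knockdown raises upd here before predicting it.

First, I will start a parallel cross with dominant-negative Dome. It lacks the intracellular domain but holds on to ligand, which makes it the better local inhibitor, even if weaker. A stat92E hairpin would leave ligand just as free to escape.

Second, I need driver-only leg discs of the same age, imaged alongside fresh knockdowns. I will divide anterior by control anterior and posterior by control posterior. This matters most for my numbers, since the requested percentage would count any posterior gain as an anterior loss.

Third, I will run upd in situs across the third instar, looking for stronger or lingering expression in depleted cells. Persistent upd in stat92E mutant clones would be independent support, though it would not prove direct repression.

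Fourth, I will score posterior fate. In the wing I would look for less mirror and ectopic Nubbin, but here I need leg patterning markers and posterior adult structures. A malformed leg might reflect too much signalling there.

Fifth, if posterior defects appear, I will combine the trap with a hairpin against the intracellular part of dome, which the trap lacks. Defects caused by escaping ligand should go away.

I will not rely on a posterior driver as a reciprocal control, since posterior cells, at least in the wing, have a special need for the pathway to survive and cycle. If both upd and the posterior reporter match controls, I can use the percentage after all.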